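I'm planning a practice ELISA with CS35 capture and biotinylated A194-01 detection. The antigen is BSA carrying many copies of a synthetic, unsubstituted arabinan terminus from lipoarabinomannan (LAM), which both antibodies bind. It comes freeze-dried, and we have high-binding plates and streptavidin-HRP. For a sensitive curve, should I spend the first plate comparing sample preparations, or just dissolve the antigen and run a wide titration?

Best answer: Both antibodies rely on the same small structure, and whenever something sits on such a structure, the signal understates the antigen. That probably happens with LAM purified from cultures, where many termini bear succinate esters. Removing esters with mild base lets that material saturate this sandwich at roughly an eighth to a tenth of the usual concentration.

But this explanation requires substituents on the termini, and yours were synthesized without any. Base would have nothing to uncover.

Take your second option. Coat CS35 at 10 µg/mL, block with 1% BSA, and dilute the dissolved conjugate in PBS over a broad range, since its working concentrations needn't match LAM's. Incubate for 90 minutes, detect with A194-01 at 250 ng/mL, and narrow the series once you have a baseline and plateau.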